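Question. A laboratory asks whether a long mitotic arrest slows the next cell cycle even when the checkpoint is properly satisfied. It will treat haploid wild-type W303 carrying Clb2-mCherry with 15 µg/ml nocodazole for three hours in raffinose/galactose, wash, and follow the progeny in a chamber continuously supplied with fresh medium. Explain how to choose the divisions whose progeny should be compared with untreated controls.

Model answer. Starvation during a long movie could slow the progeny, but continuous feeding takes care of that.

The selection is harder, because it depends on why an arrest ended, and the obvious signs show only that it ended. Where a hold is maintained by outstanding defects, correcting most of them may weaken it enough for a random disturbance to break it. The individuals that carry on then include both the repaired and the nearly repaired.

The defects here are unattached kinetochores, and their falling number probably allows APC/C to activate prematurely. Progeny of such divisions may have gained or lost chromosomes. Their poor growth would be attributed to a memory of the arrest, exaggerating that effect or creating it altogether.

Divisions must therefore not be chosen by Clb2 loss, by a long wait after washout, or by successful separation. Following this treatment, slippage accounts for over half of the cells that degrade Clb2 completely, although the drug is gone.

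The laboratory should introduce Mad2-GFP and record it with Clb2 from G1 onward. For each frame, it should deconvolve and maximum-project the Mad2 stack, apply a Laplacian-of-Gaussian filter, and take the cell's peak value. A division qualifies if Clb2 is fully degraded and that value, when degradation begins, is below 1.1 times the highest seen in G1. Progeny of slipping cells should be analysed separately, and the comparison repeated with slightly different thresholds.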